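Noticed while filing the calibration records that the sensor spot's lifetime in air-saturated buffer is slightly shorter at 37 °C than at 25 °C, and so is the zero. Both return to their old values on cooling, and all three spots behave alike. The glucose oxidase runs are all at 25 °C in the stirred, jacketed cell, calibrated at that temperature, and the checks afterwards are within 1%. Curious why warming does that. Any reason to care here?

No, there's no reason to care for these runs. That is normal behaviour for an oxygen sensor spot, and you calibrate and measure at the same controlled temperature, with checks afterwards within 1%.

Warming shortens the lifetime in two ways:

- The excited dye can lose its energy as heat instead of light, and those routes get faster with temperature. This needs no oxygen, which is why the zero shifts.
- Oxygen diffuses faster through the warm polymer and meets excited dye molecules more often. This usually outweighs any fall in its solubility, so the air-saturated lifetime tends to drop proportionally more than the zero.

Full recovery on cooling, alike in all three spots, is just what you'd expect from those effects, whereas damage would leave a lasting shift.

If you ever run at 37 °C, take both calibration points there once the cell has equilibrated, because the 25 °C calibration would read the shorter lifetime as extra oxygen. You'd also need the 37 °C solubility to convert to concentration, about 210 µM in air-saturated water compared with 260 µM at 25 °C. For now, note the temperature on each record and carry on.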